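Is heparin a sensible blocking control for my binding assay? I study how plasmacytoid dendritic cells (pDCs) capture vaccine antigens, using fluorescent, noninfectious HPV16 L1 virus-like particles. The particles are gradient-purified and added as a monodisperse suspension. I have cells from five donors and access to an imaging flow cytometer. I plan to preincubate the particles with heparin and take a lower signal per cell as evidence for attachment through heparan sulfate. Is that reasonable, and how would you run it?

Yes, your plan is reasonable. Heparin can mislead when virus is held in an intact cell-surface matrix, as on HTLV-1-infected cells. There it may increase pDC contacts and interferon, probably because the embedded virions are shielded while heparin bridges the matrix and the pDC. Your particles are purified and monodisperse. Their surfaces are exposed and there is no matrix to bridge, so run a standard competition assay.

1. Divide each donor's pDCs into equal aliquots, so that every treatment has its own matched comparison.
2. Choose a particle concentration that gives a clear signal below saturation, and keep it constant.
3. Preincubate the particles with vehicle or a heparin dilution series for 30–60 minutes. Prepare tubes without particles to measure background.
4. Add the mixtures to chilled cells and incubate for about an hour at 4 °C, which allows binding while limiting uptake. Run a heparan sulfate-bearing line such as HeLa alongside to confirm that your heparin blocks.
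5. Wash in cold buffer, stain for CD123 and viability, and fix.
6. Acquire all samples with the same settings. Gate on focused, live, single pDCs, record median particle fluorescence, and check in the images that the signal lies on the cells.
7. For each donor, subtract background from all values and calculate percent inhibition as 100 × (1 − heparin signal / vehicle signal). Plot this against concentration, treating donors as your replicates.

A dose-dependent fall means that binding is heparin-sensitive, which is consistent with attachment through heparan sulfate. If the curve levels off above background, the remainder may reflect other receptors or nonspecific binding. To attribute the binding specifically to heparan sulfate on the cells, the usual follow-up is to pretreat them with heparinase and look for a similar reduction.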